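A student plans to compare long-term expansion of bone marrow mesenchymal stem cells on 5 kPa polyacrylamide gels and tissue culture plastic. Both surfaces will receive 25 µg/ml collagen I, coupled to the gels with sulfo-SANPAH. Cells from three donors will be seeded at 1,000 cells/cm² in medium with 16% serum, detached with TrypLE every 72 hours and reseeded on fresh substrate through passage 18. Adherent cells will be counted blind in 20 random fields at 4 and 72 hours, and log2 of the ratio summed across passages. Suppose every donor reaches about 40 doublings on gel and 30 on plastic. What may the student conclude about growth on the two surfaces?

Counting doublings across passages was developed on rigid plastic, where most seeded cells attach promptly, remain in one visible layer and are recovered efficiently. A soft hydrogel need not share those properties, so the question is which of them this calculation relies on.

Different attachment efficiency is the obvious concern, because a calculation based on cells seeded and harvested would compound that difference at every passage. Here, however, the denominator is the number actually adherent at four hours on each surface. Cells that never attach, or are lost during detachment, enter neither count. Better attachment to gel would raise both counts proportionally, and at 1,000 cells/cm² it would have little effect through crowding.

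The method does still assume that attachment is essentially complete by four hours and that cells can be counted individually. Ten extra doublings over about 18 passages is roughly 0.55 per passage, or a 1.5-fold difference in each growth ratio. To explain that, about a third of the founding cells on gel would have to be missed at four hours or attach later, at every passage, with no equivalent loss on plastic. Mesenchymal stem cells generally attach to collagen-coupled gels well within that time, even if they spread less. Sparse cells are easy to distinguish, and any clumping by 72 hours would tend to understate growth on gel.

The student may therefore conclude that cells from these three donors underwent greater net expansion on collagen-coated 5 kPa gel than on collagen-coated plastic, by about ten doublings. That corresponds to roughly a thousandfold in theoretical expansion, although actual harvests would also depend on passaging losses. The counts do not separate faster division from better survival or delayed senescence, and the advantage belongs to the gel substrate as a whole, since the surfaces differ in chemistry and collagen presentation as well as stiffness.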